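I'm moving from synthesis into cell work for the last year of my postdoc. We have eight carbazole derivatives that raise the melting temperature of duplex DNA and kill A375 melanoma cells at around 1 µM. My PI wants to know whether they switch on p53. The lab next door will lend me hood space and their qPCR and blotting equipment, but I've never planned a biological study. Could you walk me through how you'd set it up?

A375 has wild-type p53, but you also need matched p53-deficient cells. Intercalators that destabilize nucleosomes can raise p53 yet induce its targets independently of it. This isn't universal, so check yours.

1. Get culture training next door and start with mycoplasma-free cells.
2. Seed 250,000 cells per well in six-well plates. Next day, dose at 0.3, 0.6, 1 and 3 µM, with 0.1% DMSO throughout. Include vehicle, 10 µM nutlin-3a and 10 µM etoposide controls. Unlike doxorubicin, etoposide damages DNA without evicting histones.
3. Harvest at 6 and 24 hours. Blot for p53, its target p21, γH2AX (DNA damage) and GAPDH (loading).
4. For the best two compounds, measure CDKN1A and MDM2 mRNA by qPCR in three independent experiments.
5. Repeat with TP53 knockout or siRNA to test whether induction and killing require p53. Confirm that etoposide no longer raises p53 or p21.

Induction that disappears without p53 indicates activation. If it persists, blot chromatin for histone loss. If only p53 rises, try lower doses, because intercalators can block transcription. Practice with the controls alone first.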